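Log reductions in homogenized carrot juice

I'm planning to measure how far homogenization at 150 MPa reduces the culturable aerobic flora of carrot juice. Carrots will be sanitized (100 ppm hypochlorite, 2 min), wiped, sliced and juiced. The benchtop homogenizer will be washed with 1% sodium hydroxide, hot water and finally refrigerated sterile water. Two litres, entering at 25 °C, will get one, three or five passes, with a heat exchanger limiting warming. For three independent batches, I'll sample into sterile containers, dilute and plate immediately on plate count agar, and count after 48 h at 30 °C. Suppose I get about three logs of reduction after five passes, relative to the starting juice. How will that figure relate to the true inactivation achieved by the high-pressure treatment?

Comparing with the starting juice counts every loss in the machine, so it is worth asking how much would disappear without any pressure. Three logs means losing 99.9% of the count, and handling has no plausible way to approach that. Even 100 mL of leftover rinse water in two litres would lower it by only about 0.02 log. Losing a generous tenth of the cells to surfaces would add roughly 0.05 log, and low-pressure pumping does little to bacteria. The two rinses remove the alkali, and the last also cools the equipment. Sanitizing the carrots precedes the baseline sample, so its effect is already in your starting count, while immediate plating leaves little time for growth or die-off.

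The substantial killing happens at the valve, through shear, cavitation and the brief heating inherent in the pressure drop, with the exchanger limiting heat build-up between passes.

Your figure should therefore closely match the true inactivation: five passes at 150 MPa reduce the culturable aerobic flora by about three logs, within ordinary plating and batch variation.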